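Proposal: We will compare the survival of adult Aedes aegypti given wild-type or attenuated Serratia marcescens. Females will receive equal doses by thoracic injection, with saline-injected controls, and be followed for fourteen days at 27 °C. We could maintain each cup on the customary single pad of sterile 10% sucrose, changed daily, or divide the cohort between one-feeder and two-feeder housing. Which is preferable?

Review: With a lone feeder, I ask whether treatment spoils the supply, because the resulting want can be confused with the treatment's action. Some auxin preparations used to deplete proteins in worms also thin their bacterial food, inviting just that confusion. Similarly, when dense bacteria in sugar are a mosquito's only liquid, lack of clean water contributes to deaths and distorts the gap between strains.

For that to happen, however, the bacteria must be in the drink. Yours go in by needle. Every group has the same clean sucrose solution, which serves as water too, so dosing deprives nobody of it. Splitting the cohort would spend mosquitoes on a restriction that you aren't imposing.

Take the first option. Keep the single pad, and put the available females into replicate cups of the two strains and the saline control.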